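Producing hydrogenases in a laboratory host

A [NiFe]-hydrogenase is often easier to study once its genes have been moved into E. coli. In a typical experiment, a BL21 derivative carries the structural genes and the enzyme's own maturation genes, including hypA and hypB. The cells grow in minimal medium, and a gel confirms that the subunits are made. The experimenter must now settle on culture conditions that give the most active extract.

Determine the nickel dose experimentally. BL21 imports nickel poorly, but generous supplementation is not always helpful. Grow triplicate cultures with 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, keeping induction, harvest and lysis constant. Record growth and units per milligram of protein, and adopt the lowest dose that gives maximal specific activity.

Two Cupriavidus necator enzymes illustrate why the range must be wide. In M9 autoinduction, the soluble hydrogenase needs only 1 µM, even without a nickel permease, and 25–100 µM adds nothing or lowers activity. The regulatory hydrogenase, induced with IPTG in mineral medium, can keep improving up to 100 µM even with a permease. The reason for the difference is unknown.

For the soluble enzyme, co-expressing the permease HoxN1 roughly doubles or triples activity, a benefit that extra nickel does not reproduce. Higher doses do help when HypA and HypB are absent, although rescue is partial.

Results vary among laboratories, and neither dose is firmly established, so verify the choice in your own strain and medium.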